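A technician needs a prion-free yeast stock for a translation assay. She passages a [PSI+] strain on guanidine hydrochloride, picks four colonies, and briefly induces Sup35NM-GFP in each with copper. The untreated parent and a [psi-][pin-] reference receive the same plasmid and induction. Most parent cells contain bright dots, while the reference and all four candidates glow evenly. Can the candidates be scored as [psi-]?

They can. An even glow is misleading when the tag is mCherry, because [PSI+] cells usually look diffuse with that fusion, probably owing to cleaved fragments that remain soluble and fluorescent. Here the tag is GFP, and the dots in the parent show that this construct reveals existing aggregates under these conditions. The ordinary reading therefore applies. Count the fraction of cells with foci in each candidate, note that it matches the negative reference, and score all four as [psi-]. Nothing here calls for a different reporter.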